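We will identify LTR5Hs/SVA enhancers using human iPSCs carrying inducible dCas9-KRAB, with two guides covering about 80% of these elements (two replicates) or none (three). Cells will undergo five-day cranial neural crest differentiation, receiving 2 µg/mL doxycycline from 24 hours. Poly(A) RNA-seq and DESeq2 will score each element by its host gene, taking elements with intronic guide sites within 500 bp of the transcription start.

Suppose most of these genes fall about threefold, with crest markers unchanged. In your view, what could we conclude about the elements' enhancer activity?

We could not conclude that these elements are enhancers. dCas9-KRAB bound within 500 bp downstream of a transcription start is well placed to silence the promoter directly, because its repressive chromatin extends over roughly a kilobase or more. A threefold fall is therefore expected even if the element has no regulatory activity of its own. Unchanged crest markers argue against failed differentiation, but neither they nor the no-guide cells separate these explanations.

Score elements well away from promoters, and compare them with guides in nearby non-element sequence at matched distances. For the promoter-proximal candidates, delete the element while preserving the promoter and splice sites, and support the result with enhancer reporter assays.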